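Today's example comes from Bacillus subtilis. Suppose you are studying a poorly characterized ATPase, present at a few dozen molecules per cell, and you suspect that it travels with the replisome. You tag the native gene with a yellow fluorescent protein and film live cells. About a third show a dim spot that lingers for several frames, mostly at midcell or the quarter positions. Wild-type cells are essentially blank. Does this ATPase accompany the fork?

You cannot tell yet. Blank wild-type cells rule out autofluorescence and noise, but they contain no free fluorescent protein. We like to imagine that free molecules blur away, yet a weakly expressed fluorophore attached to nothing can give seemingly stationary spots in something like 30% of cells. That could be your whole signal. The cause is unknown, labs disagree, and the evidence comes from E. coli, so check it in your own organism.

Your first and most important job is therefore to delete the ATPase coding sequence from the fusion, leaving the fluorophore under the same transcription and translation signals. Compare brightness and growth. Every promoter you study needs its own such control.

Second, find out what you can see. Tag replisome subunits of known copy number and ask which rise above background. You may detect three copies per fork and miss one.

Third, image cells that are not replicating, such as washed stationary-phase cells held in salts. Confirm that they are not growing and that your replisome markers fall to background. Be wary of temperature-sensitive mutants, since heat itself can reduce foci.

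Fourth, score stable and transient spots separately in independent experiments. Call the stable-spot fraction f for the fusion and b for the fluorophore alone. A gap of a few percentage points is ordinary scatter. For a larger gap, (f − b)/(1 − b) roughly estimates the fraction with specific spots, assuming the two kinds arise independently.

What about those suggestive positions? Divide the length of your midcell and quarter-cell windows by the nucleoid length. If they cover four fifths, chance puts four fifths of the spots there.

Finally, conclude replication-associated binding only if the fusion beats both the fluorophore-only and non-replicating controls. An excess that survives without replication might be nonspecific DNA binding or slow diffusion. With no excess, say that binding was undetected at your calibrated limit. Fewer copies, brief visits, or binding at a minority of forks remain possible.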